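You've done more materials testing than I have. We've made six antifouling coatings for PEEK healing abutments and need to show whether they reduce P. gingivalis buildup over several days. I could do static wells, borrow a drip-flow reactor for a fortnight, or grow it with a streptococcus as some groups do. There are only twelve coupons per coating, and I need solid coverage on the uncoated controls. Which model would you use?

I'd use static wells with saliva-coated coupons and P. gingivalis grown with Streptococcus gordonii. P. gingivalis alone can be patchy, while S. gordonii gives it a well-characterised attachment partner and reflects how abutments are colonised. Wells also let you compare all six coatings in every run.

- Pilot on spare uncoated PEEK of matching roughness, with and without the streptococcus, until coverage is reliable. ATCC 33277 is a better biofilm former than W83.
- Condition coupons in filter-sterilised pooled saliva for two hours in 24-well plates, having checked that the coatings tolerate your sterilisation method.
- Add S. gordonii at about 10^7 CFU/mL for four hours, rinse, then add P. gingivalis at about 10^8. Use prereduced BHI with yeast extract, 5 µg/mL hemin and 1 µg/mL menadione.
- Incubate anaerobically for four days, changing medium gently each day. Avoid extra sugar, because acid suppresses P. gingivalis.
- Run three independent experiments with three coupons per coating and uncoated controls in each. That leaves three per coating for imaging or repeats.
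- Dip-rinse consistently and move coupons to fresh tubes before vortexing and bath sonication, so growth on the well is excluded. Mask any uncoated faces from the start.

Quantify P. gingivalis by species-specific qPCR, since crystal violet could mostly reflect the streptococcus. Measure both species to see whether a coating acts mainly by excluding the partner. Check growth in the spent medium too, as a drop suggests that something antimicrobial is leaching.

Monoculture is the better choice if your claim concerns direct P. gingivalis attachment and the pilot gives solid coverage. When growing it alone, start at OD600 0.01, since heavier seeding can reduce or prevent biofilm formation. The best density on PEEK is uncertain, so compare 0.003 and 0.1 alongside it in the pilot.

Drip flow is more useful if the coatings depend on liquid movement to shed cells, but it has few channels and is awkward to keep anaerobic, so a fortnight could go on troubleshooting. I'd borrow it later to confirm the best two coatings, using their spare coupons.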